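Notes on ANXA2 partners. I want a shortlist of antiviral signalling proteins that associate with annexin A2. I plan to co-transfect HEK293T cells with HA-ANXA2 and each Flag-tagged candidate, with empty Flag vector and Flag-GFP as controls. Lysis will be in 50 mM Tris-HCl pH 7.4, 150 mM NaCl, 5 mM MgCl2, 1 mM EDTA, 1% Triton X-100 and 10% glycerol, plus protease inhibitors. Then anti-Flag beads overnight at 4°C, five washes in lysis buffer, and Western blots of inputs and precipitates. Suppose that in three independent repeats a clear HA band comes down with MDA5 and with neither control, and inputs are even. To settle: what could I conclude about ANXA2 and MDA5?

My first question is whether ANXA2 could reach the beads without MDA5. It is abundant and binds phospholipids and actin, so background is plausible. But sticking to the resin, antibody or tag should also show up with empty vector or Flag-GFP, and both are clean with even inputs. Could calcium drag it down on membrane fragments? The magnesium exceeds the EDTA, but EDTA prefers calcium by roughly a hundredfold, so trace calcium should stay low. With 1% Triton and five washes as well, I don't think that is a likely source of a clear, selective band.

Next I wonder what holds the two together. MDA5 assembles on double-stranded RNA, ANXA2 can bind RNA, and there is no nuclease in the buffer. An RNA bridge is therefore credible, as is a third protein. That would matter a great deal if I were claiming direct contact, but a shared complex still belongs on a shortlist of associated proteins.

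I also have both proteins overexpressed and sitting together in lysate overnight, which can favour weak associations or ones that form after lysis. That limits what I can say about native cells, although it is the ordinary scope of this kind of screen and doesn't undo the comparison with the controls.

I would conclude that tagged ANXA2 reproducibly and selectively co-precipitates with MDA5 from HEK293T lysates, and I would put MDA5 on the shortlist. The plan is sound for that purpose. It doesn't establish direct binding or an effect on signalling. To take the hit further, I would try an endogenous co-immunoprecipitation and repeat the pull-down with a nuclease that digests double-stranded as well as single-stranded RNA, such as Benzonase.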